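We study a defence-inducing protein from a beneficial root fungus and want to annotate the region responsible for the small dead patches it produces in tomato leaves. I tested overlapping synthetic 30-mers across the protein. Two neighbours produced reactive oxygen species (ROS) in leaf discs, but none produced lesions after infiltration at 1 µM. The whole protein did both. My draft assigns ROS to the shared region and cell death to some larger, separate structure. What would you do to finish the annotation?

That draft could assign two epitopes to a protein that has only one. A free peptide can trigger ROS and leave tissue looking healthy, while the same segment kills when attached to a carrier. Your green leaflets therefore do not exclude the shared region. Map death with fusions before annotating it.

1. Finish locating the core with peptides. Retest ROS negatives at 10 µM, trim the active overlap and compare half-maximal concentrations (EC50).

2. Express the core, the core with four native residues on each side, and stepwise truncations in E. coli. Give each an N-terminal His tag and maltose-binding protein (MBP), purify on nickel resin and keep the carrier on. This is the change most likely to alter your conclusion.

3. Titrate the full-length fusion in tomato from roughly 1 nM to 1.5 µM. Use all constructs at equal molarity, well above its EC50 for death. If that is a few tens of nanomolar, 1 µM is reasonable.

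4. Include the full-length fusion and identically purified MBP on each leaf. Compare free and fused cores with exactly matching boundaries. Score on days two to five in three independent experiments.

5. Accept a negative at that dose only when the fusion repeatedly looks like MBP and a longer one kills. Verify its mass, since losing a short insert hardly shifts a gel band.

6. Scan the core with alanine substitutions, reading death from fusions and ROS from peptides. Shared essential residues support one epitope. Confirm that inactivating changes remove both responses from the whole protein.

The format effect is documented in just one elicitor family, and your matched pair will show whether it applies in tomato. If the free core kills reliably, you can continue with peptides. Otherwise, annotate the death boundary as that of an MBP fusion at the stated dose, without claiming that the segment acts alone.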